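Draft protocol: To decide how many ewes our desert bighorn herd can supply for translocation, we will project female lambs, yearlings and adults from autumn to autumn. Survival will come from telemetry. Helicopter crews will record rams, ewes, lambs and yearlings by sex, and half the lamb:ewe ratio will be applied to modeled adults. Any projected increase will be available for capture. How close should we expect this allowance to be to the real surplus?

Comments: The ratio is measured on animals that look like breeders, then applied to animals defined as breeders. Whenever output is averaged over a broad group and multiplied back by a narrower one, some of it disappears.

Here the broad group is the recorded ewes, which probably include yearlings of both sexes, in a share that changes between flights. Having yearling columns doesn't prevent that. Imagine 80 ewes, 20 yearlings and 30 lambs. If every yearling passes as a ewe, the ratio is 0.30 and your model predicts 24 lambs. That can remove roughly three percentage points of annual growth, perhaps the entire surplus. Expect too small an allowance, by an amount that these counts cannot fix precisely.

Revise the calculation as follows.

1. Compute each year's R as lambs divided by ewes plus all male, female and unclassified yearlings.
2. Calculate female lambs as 0.5 × R × (A + 2Y), using adult females A and yearling females Y from the same autumn as the lambs. The doubling restores the omitted yearling males, assuming equal numbers, and implies no breeding.
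3. Before setting a capture quota, confirm that the imaginary herd returns 0.5 × 0.30 × 100, or 15 female lambs.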